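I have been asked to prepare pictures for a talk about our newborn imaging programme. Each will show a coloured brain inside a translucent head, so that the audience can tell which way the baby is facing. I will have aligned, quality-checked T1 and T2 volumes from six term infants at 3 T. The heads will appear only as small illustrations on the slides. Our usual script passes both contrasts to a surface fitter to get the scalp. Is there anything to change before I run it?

The question for me is how accurate this scalp has to be. With neonatal scans, giving a fitter such as FSL Betsurf the T2 alongside the T1 can worsen the outer surface, as judged against tracings on T1. Nobody knows why. The damage is mainly local, so the 95th-percentile error can more than double while the mean rises by only a fraction of a millimetre.

That would matter if someone were placing sensors on the mesh or reading off the depth of the cortex at a particular spot. For such a job I would threshold the T1 automatically, since that can give much smaller worst errors than even a T1-only fit.

These heads, though, are only small illustrations. They have to show where the face is and roughly how the brain sits, and nobody will take a coordinate or a distance from them. A patch of scalp slightly out of place changes nothing that the audience needs to see, and fitting with both contrasts is adequate for rough display.

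I will run the usual script on T1 and T2, glance at the six renderings and make the slides.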